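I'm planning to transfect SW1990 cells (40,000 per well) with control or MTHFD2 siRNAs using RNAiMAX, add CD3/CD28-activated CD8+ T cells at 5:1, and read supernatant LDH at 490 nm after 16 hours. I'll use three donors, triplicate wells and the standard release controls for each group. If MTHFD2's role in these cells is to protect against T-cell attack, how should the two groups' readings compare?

LDH reports lysis from any cell, so I first ask whether MTHFD2 knockdown could raise the signal without T cells. It could cause some death or slow growth, but each group has its own release controls. Spontaneous release accounts for death from the siRNA alone, and maximum release accounts for differences in cell number and LDH content. Toxicity would have to be severe enough to squeeze the gap between those controls before it spoiled the comparison. That seems unlikely, and it would be visible on the plate.

I also think about the 200,000 activated T cells per well, some of which will die and release LDH. Both groups receive the same donor's cells in the same number, though, so that background should be similar, and the effector-only control largely removes it.

If MTHFD2 is protective, I therefore expect greater T-cell-dependent LDH release from the knockdown wells. After background correction, I would calculate specific lysis as 100 × (co-culture − effector spontaneous − target spontaneous) / (target maximum − target spontaneous), using each group's own controls. Raw absorbance at 490 nm will probably be higher too, but the result to look for is higher specific lysis with MTHFD2 siRNA than with control siRNA within each donor.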